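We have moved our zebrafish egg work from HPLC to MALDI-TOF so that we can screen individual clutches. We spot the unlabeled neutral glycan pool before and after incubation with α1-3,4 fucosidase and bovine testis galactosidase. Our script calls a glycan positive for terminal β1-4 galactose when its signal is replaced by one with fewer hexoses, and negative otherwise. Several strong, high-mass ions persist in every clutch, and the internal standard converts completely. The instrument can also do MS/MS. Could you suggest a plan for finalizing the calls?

Change the script so that a persistent ion defaults to "resistant, unresolved." Reading digestion by mass does not change what the enzymes can cut. Some zebrafish egg antennae have a further β1-4 galactose attached to the Lewis x galactose. Bovine testis galactosidase leaves it in place, and it obstructs the fucosidase as well. Such a glycan keeps its mass while an ordinary internal standard converts perfectly.

First, assign compositions from the undigested spectra. For native sodium adducts, [M+Na]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 41.000.

Second, have the script mark hexoses in excess of three mannoses plus one galactose for each antenna. With the single core GlcNAc common in free egg glycans, Hex5HexNAc3dHex2 accommodates two Lewis x antennae, making its Hex6 and Hex7 relatives suspects. Mannose content and branching can confuse this count.

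Third, obtain a β1-4-specific galactosidase, because the bovine enzyme also removes β1-3 galactose. Test it on an authentic glycan with the galactose-on-galactose linkage before believing any negative, and include inactive-enzyme spots.

Fourth, apply fucosidase and galactosidase separately, recording a spectrum after each. A 146 Da loss followed by a 162 Da loss supports an uncapped, fucosylated antenna. Fractionate the pool if products overlap existing ions.

Fifth, fragment the persistent ions and the partly digested ones, since a glycan may have only one antenna capped. Hex2HexNAc1dHex1 is the supporting fragment, though it does not prove linkage.

Sixth, confirm suspects using a galactosidase validated on the cap, followed by fucosidase and a second galactosidase treatment. Without one, isolate them for comparison with standards or for methylation analysis and NMR.

Allow positive calls only with linkage evidence, and negative calls only with exclusion by composition, structure, or digests validated on both antenna types. No false-negative rate is established, so you cannot repair the old calls with a correction factor.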